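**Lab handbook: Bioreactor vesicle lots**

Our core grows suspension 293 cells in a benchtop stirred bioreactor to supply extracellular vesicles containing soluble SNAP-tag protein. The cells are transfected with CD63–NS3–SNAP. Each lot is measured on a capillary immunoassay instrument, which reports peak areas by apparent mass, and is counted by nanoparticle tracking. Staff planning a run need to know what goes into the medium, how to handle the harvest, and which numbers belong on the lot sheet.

The balance between free and fused cargo peaks is effectively set by the time vesicles are isolated. Warming for up to 72 hours adds no appreciable cleavage, so inhibiting first and releasing later yields tethered protein.

1. **Run the reactor without asunaprevir, serum-free at 37°C.** Cleavage appears slow enough to allow sorting before release.
2. **Grow two control flasks.** One with 3 µM asunaprevir identifies the fusion peak, and one expressing unanchored SNAP measures passive loading.
3. **Harvest at 48 hours and purify at 4°C.** Use differential centrifugation, iodixanol flotation and a PBS wash. Assay fresh or store at −80°C, since warm holding gains nothing.
4. **Record free area/(free area + fusion area) and free area per particle.** Premature cleavage can give a high fraction despite weak loading.
5. **Challenge with proteinase K, with and without detergent.** Protection that detergent abolishes shows that cargo is inside.
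6. **Check a pilot lot before scaling up.** The evidence is limited to Cre blots from one line and supplies no acceptance threshold.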